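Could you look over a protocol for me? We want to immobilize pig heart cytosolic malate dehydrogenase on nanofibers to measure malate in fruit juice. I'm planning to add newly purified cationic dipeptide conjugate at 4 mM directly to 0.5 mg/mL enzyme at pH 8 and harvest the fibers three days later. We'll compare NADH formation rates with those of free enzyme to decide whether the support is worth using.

I would make the fibers first, or you could reject a good support for something its precursor did. Bacterial RubisCO is inhibited by fresh solutions of some such conjugates and retains more activity on preformed, isolated scaffolds. Whether your enzyme shares that sensitivity is an open question, so treat these as starting conditions.

Sonicate your 4 mM peptide for 15 seconds in enzyme-free 50 mM Bicine-NaOH with 10 mM magnesium chloride, pH 8.0. Give it 64–72 hours at room temperature. Collect the fibers at 418,000 g for an hour at 4 °C, pour off the liquid, and resuspend in new buffer. Incubate your enzyme with about 0.8 mg/mL fibers for 16–20 hours at 4 °C, then collect, resuspend, and assay.

Alongside, incubate enzyme replicates for the loading time with buffer, fresh peptide, isolated fibers, or a blank matching the peptide's pH and trifluoroacetic acid level, and assay without spinning. Your shortcut is worth trying if fresh peptide leaves activity intact over its full three days. Until then, load only isolated fibers.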